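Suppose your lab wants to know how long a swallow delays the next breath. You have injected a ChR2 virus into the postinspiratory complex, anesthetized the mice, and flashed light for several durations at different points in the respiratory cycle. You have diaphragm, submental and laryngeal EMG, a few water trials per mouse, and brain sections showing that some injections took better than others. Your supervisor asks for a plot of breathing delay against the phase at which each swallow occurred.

That plot is only as good as the events you call swallows. You might accept every trial where both throat channels fire, assuming a weak injection would leave the submental muscles quiet. But thin, lopsided expression can drive both groups in reverse order. Include those trials, and your curve averages the respiratory effects of two different behaviors.

So sort first. Subtract the submental peak time from the laryngeal peak time, and confirm that water gives you a positive number. Next, ask whether activity continues after a brief flash ends. Then fit burst length against flash length, within each mouse and response pattern.

A swallow peaks submentally first, carries on after brief flashes, and has a nearly flat fit. The lookalike peaks in the larynx first, stays inside the flash, and stretches with it. Give it its own category, because calling it ordinary laryngeal activation buries the abnormality.

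Now build your curve from swallows alone, and show the affected mice separately. The link to expression rests on little evidence, so check it with blinded cell counts on each side.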